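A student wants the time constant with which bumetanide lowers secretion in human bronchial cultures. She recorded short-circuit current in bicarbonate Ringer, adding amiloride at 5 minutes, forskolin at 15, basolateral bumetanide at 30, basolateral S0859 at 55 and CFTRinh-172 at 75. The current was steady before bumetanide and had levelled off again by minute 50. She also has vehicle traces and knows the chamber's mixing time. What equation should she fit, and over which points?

The equation follows from the cell's chloride balance. Basolateral transporters load chloride, and apical CFTR lets it out. Let x be the amount of cellular chloride above its equilibrium level, J the loading rate and k the exit rate constant. If conductance, membrane voltage and cell volume are treated as roughly constant, then

dx/dt = J − kx.

Before bumetanide, x rests at J₀/k. When the drug inhibits NKCC1, loading falls to J₁, and solving gives

x(t) = J₁/k + [(J₀ − J₁)/k]·exp(−kt).

Chloride current is proportional to kx. Including any steady background current in the plateau, we obtain

I(t) = I∞ + A·exp(−t/τ),

where I∞ is the final level, A is the decaying amplitude and τ is ideally 1/k.

This assumes that no other current changes during the window. That can fail just after S0859, which in human bronchial cultures evokes a brief rise, apparently through calcium-activated chloride channels. That extra term has to be excluded, suppressed or subtracted before an S0859 decline is fitted. Here, however, S0859 enters at minute 55, after the bumetanide response has finished. It cannot affect earlier points, so the ordinary fit is appropriate.

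1. Set t = 0 at minute 30, and confirm that the vehicle traces show no appreciable drift.

2. Select the points from the end of mixing until just before minute 55.

3. Take starting guesses from the trace. Use the late level for I∞, the total drop for A, and the time to complete 63% of that drop for τ.

4. Fit each insert by nonlinear least squares.

5. Inspect the residuals, and check that starting slightly later leaves τ about the same.

6. Report τ as apparent, since it includes the time bumetanide takes to reach its target.

She needs no additional blocker or subtraction for this measurement.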